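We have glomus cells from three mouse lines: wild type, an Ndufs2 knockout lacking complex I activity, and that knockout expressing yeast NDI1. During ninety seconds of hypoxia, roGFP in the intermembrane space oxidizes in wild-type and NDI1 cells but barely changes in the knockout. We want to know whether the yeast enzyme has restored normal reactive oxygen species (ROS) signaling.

Intermembrane oxidation reflects local production plus peroxide arriving from elsewhere, so different sources can give matching traces. In the matrix, hypoxia normally lowers ROS production. But reduced ubiquinone also accumulates, probably making matrix-facing NDI1 stall and leak electrons. Thus, matrix change = added leak − normal decrease, which turns positive when the leak dominates.

Therefore, target roGFP to the matrix. Calculate background-subtracted R = F400/F484, then ΔR = R(hypoxia) − R(baseline). A reversible rise with NDI1, against a fall without it, indicates altered compartmentalization. Evidence is limited, so check all three lines.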